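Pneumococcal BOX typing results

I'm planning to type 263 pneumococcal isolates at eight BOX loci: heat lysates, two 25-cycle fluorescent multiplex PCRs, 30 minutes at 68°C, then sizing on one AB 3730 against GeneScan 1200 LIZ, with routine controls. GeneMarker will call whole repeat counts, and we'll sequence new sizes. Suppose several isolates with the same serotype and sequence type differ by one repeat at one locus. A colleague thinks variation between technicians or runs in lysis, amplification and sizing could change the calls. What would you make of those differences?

Let's put the size of one repeat next to the size of the possible errors. The repeating boxB unit is about 45 base pairs, so a wrong call needs a shift of more than about 20 bases. On one capillary instrument, with a size standard in every sample, we'd expect runs to agree within roughly a base, or a few for the longest fragments. Apparent size can differ from sequenced length, but that offset is consistent for an allele, and sequencing new sizes anchors the bins.

Now we can go through what a technician could change. A better or worse heat lysate alters the amount of template and inhibitor, which changes peak height but leaves fragment length alone. Incomplete addition of the terminal A moves a peak by one base, and the 30 minutes at 68°C helps drive that addition to completion. A poor preparation might lose a long product from the multiplex, but we'd see a missing locus and repeat it.

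Could amplification produce a peak exactly one repeat away? Slippage can, but it is mainly a problem with units of a few bases. With 45-base units and 25 cycles, any such product should be minor, and it would have to overtake the true peak to change the call. Dye bleed-through or a mixed culture would normally show up as coincident or extra peaks in the trace.

So we should read clean one-repeat differences as real allelic differences, and variation between technicians or runs is very unlikely to explain them. Repeat arrays generally change faster than the housekeeping genes that define sequence type, so this is the extra resolution we'd hope for among isolates sharing a serotype and sequence type. We'd record them as distinct but closely related BOX types, or single-locus variants. A single step can arise within a transmission chain, so it doesn't by itself rule out an epidemiological link.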